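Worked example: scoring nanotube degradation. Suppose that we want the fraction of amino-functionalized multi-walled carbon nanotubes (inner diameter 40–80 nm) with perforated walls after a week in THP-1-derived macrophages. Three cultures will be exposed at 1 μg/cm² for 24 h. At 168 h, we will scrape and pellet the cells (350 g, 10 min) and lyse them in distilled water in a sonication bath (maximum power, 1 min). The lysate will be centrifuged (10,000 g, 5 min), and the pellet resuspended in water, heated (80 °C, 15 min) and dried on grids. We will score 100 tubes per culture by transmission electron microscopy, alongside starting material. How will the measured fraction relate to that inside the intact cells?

The recovered tubes are sonicated, centrifuged and heated, whereas the starting material need not be, so we should ask whether recovery could itself make holes. Perforating a multi-walled tube means removing carbon from many stacked, covalently bonded layers. That takes strong oxidation, such as hot concentrated acid, air at several hundred degrees, or sustained attack by the reactive oxygen species that macrophages generate.

Water at 80 °C for 15 minutes offers nothing comparable, and the lysis has greatly diluted the cells' oxidants. Five minutes at 10,000 g puts a negligible load on an object as light and strong as a nanotube. Sonication is the most energetic step, and prolonged treatment, especially with a probe, can shorten tubes and add defects. One minute in a bath, however, is milder than the treatment routinely used just to disperse them. It might snap an occasional badly eroded tube, but it is very unlikely to pit sound walls enough to shift the score.

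The measured fraction should therefore be a good estimate of the fraction inside the intact cells at 168 h. The main uncertainty is from counting. With 100 tubes and a fraction near one half, the 95% margin is roughly ten percentage points per culture, or about six for all 300 if the cultures agree. The starting material shows how many tubes were already perforated, and a clear excess over that baseline can be read as degradation during the week in culture.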